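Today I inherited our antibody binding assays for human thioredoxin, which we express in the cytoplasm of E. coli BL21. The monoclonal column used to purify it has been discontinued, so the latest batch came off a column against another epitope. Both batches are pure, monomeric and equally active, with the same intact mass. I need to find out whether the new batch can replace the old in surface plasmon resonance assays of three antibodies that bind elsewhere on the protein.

Could changing the column alter binding at those other sites? That happens with heavily glycosylated antigens, where an antibody retains a subset of glycoforms and the retained molecules also differ far from its footprint. Our thioredoxin is made in BL21 cytoplasm, so it has no glycans and there are no glycoforms to sort. An ordinary lot check will do.

I will exchange both batches into the same running buffer and measure their concentrations. For each antibody, I will capture a fixed amount on the chip and inject the same dilution series of old and new thioredoxin in duplicate. After subtracting the reference surface and buffer blanks, I will compare maximum response, association rate and dissociation rate against our usual limits for repeat runs. This also checks for damage during elution, although the matching activity makes that unlikely.

If the values agree, I will release the batch, note the new column in its record, and keep using our earlier measurements alongside the new ones.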